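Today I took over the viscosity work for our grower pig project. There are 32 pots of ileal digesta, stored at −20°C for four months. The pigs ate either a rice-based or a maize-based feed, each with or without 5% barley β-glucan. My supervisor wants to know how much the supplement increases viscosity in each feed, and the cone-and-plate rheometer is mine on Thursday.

My instinct is to keep everything cold, but that invites a false negative. After a freeze and a gentle thaw, β-glucan samples may be indistinguishable from controls. Aggregation is the likely reason, though it is unproven.

So every pot needs two readings. After thawing, mixing and centrifuging (12,000 × g, 10 minutes), I'll leave one portion of supernatant alone and give another 80°C for 10 minutes, tightly capped. Once that is mixed and cooled, both go on the rheometer at 20°C and 129 s⁻¹. I need a cone that can cope with a rise of a hundredfold or more.

The unsupplemented pots go through the bath as well. I expect them to thicken about twofold, and I mustn't credit that to the fiber. For rice and maize separately, my estimate is heated supplemented minus heated control. I'll run the statistics on logs and tabulate the unheated values alongside.

This tells my supervisor how much thickening can be recovered. To learn how closely it reflects the gut, I'd need to compare it with freshly collected digesta.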